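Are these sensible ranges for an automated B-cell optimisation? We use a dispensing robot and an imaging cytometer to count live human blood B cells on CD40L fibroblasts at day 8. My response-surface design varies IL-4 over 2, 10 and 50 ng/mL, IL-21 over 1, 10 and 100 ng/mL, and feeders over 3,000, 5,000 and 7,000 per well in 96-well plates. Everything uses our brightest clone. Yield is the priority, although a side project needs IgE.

Your design probably excludes the best condition, which is no IL-4 at all. Its cost to survival and yield can already appear at 1 ng/mL, and bright CD40L feeders aggravate it. Every well you propose could be impaired, and the software would simply pick the least impaired. Your IL-21 and density ranges may also be fairly flat at day 8.

I would program the robot in this order.

First, screen IL-4 at zero and 2 ng/mL against bright and dim clones, each at 1,000 and 4,000 feeders. Use 1,000 B cells and 10 ng/mL IL-21 throughout, with several donors and shuffled replicate positions. You need the dim clone because plating fewer bright cells does not lower CD40L per cell.

Second, collect absolute live counts and viability at harvest, making sure the imager excludes fibroblasts. Assay the supernatants for IgE.

Third, regress each outcome on the factors, coded −1/+1, and their interactions, removing terms without support. The key part is y = b0 + b1·A + b2·B + b12·A·B, where A is IL-4 and B is brightness. Going from dim to bright shifts y by 2(b2 + b12·A). A negative b12 means brightness is less useful, or more harmful, with IL-4.

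Fourth, inspect the raw wells, coloured by clone and split by IL-4 status.

Finally, run your response surface on the doses that matter, using a three-level Box–Behnken layout with quadratic terms, and validate on unused donors.

Expect IL-21 alone to win for yield. For the side project, expect better first-week growth on plentiful dim feeders. Explore IL-4 from 0.1 ng/mL, dispensed only on day zero, and top up with IL-21 afterwards.

This guidance comes from a narrow range of feeders, with IL-21 present and no B-cell receptor stimulus, so let your screen settle the ranking.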